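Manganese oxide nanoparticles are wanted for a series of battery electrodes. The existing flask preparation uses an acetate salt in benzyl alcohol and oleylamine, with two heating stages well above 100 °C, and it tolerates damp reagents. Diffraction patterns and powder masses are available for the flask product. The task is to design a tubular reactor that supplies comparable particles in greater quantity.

The simplest design, a single stream in a hot tube, is liable to plug with solids. Dividing the stream into droplets with water seems to demand pressure, because both stages exceed water's boiling point. Yet the boiling is worth keeping. Steam is thought to sweep the droplets through the channel while the high-boiling solvent stays liquid and hosts the reaction.

Begin, therefore, with an unpressurized reactor. Combine 2 mL/min of precursor with 1.5 mL/min of water at a room-temperature tee. Use 1 mm bore fluoropolymer tubing rated for the temperatures, allowing 3 m for each flask heating stage and 3 m for cooling. Clamp the open end in a vented vessel, shielded inside a fume hood. Time a tracer through the coils, because vapor invalidates residence times calculated from liquid flow, and adjust the length according to yield.

This approach is established only for ceria, and the role of steam is inferred. Before making electrodes, check phase, size and shape against the flask powder by diffraction and electron microscopy. The crystals may be larger.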